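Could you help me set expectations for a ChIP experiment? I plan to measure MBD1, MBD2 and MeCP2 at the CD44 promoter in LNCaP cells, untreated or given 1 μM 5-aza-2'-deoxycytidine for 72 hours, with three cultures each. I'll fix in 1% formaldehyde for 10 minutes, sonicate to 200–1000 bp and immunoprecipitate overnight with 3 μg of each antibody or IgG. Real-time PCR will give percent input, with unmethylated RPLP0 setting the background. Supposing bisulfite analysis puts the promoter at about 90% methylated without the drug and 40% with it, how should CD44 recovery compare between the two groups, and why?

MBD1, MBD2 and MeCP2 recognise methylated CpGs, so their occupancy at a promoter broadly follows its methylation density. The drug is incorporated during replication and traps DNMT1, leaving new DNA unmethylated. Hemimethylated sites also bind these proteins less well than fully methylated ones. Falling from 90% to 40% therefore removes much of their binding substrate, and fewer CD44 fragments will be crosslinked to them.

The drug also slows growth, so treated cultures may yield less chromatin. Percent input compares each precipitate with its own starting material, however, so with similar chromatin amounts per reaction this should not distort the comparison.

Expect lower CD44 recovery after treatment for each protein that occupies the promoter. Untreated cells should show enrichment over IgG and RPLP0, while treated cells should move towards that background, probably staying above it because some copies remain methylated. RPLP0 should be low in both groups. The drop need not be proportional or equal for all three proteins, since they differ in their dependence on CpG density and flanking sequence.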